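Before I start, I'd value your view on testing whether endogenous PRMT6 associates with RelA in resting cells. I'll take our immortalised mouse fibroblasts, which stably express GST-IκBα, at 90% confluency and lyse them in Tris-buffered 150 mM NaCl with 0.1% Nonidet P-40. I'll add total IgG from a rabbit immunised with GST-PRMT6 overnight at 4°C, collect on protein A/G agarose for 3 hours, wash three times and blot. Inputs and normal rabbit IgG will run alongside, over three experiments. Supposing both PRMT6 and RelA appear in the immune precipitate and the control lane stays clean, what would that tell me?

I'm thinking first about what an endogenous co-immunoprecipitation relies on: the antibody must recognise only the bait in that lysate. An antiserum raised against a GST fusion usually manages this in ordinary mammalian cells, because the schistosome GST tag is absent and their own GSTs are only distantly related. These fibroblasts, however, express the tag.

Total IgG from a rabbit immunised with GST-PRMT6 will almost certainly contain plenty of anti-GST antibodies, since GST is strongly immunogenic and nothing has removed them. Those will capture GST-IκBα. In resting cells, IκBα binds RelA tightly, and I would expect that complex to survive 150 mM salt, 0.1% Nonidet P-40 and three washes. Only a small fraction needs to come down to give a clear RelA band. Meanwhile, the anti-PRMT6 antibodies will independently bring down PRMT6 on the same beads.

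Would the controls expose this? Normal rabbit IgG lacks the anti-GST antibodies, so its lane would stay clean, and the artefact would repeat in all three experiments. I could also imagine chance cross-reaction with RelA itself, but I have no particular reason to expect that, whereas the GST route is built into the materials.

So I would expect exactly your result even if PRMT6 and RelA never meet, and it would not establish an association. I would use an antibody raised against a PRMT6 peptide or untagged protein, or use parental fibroblasts without GST-IκBα, which also avoids excess IκBα sequestering RelA. If you must keep both reagents, deplete the IgG thoroughly on immobilised GST and confirm that it still precipitates PRMT6 but no longer recovers GST-IκBα through the tag. RelA that persists then, and disappears when PRMT6 is knocked out, would support an endogenous association.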